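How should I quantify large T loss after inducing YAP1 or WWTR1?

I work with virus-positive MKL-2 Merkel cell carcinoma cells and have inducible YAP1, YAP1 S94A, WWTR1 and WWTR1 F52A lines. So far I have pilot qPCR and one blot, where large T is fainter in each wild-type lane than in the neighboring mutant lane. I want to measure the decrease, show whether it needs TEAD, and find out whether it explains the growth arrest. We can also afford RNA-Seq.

Most people would divide each wild-type signal by its mutant's. However, these mutants can raise T antigen RNA and protein, while wild-type roughly halves the transcripts. If your mutant hypothetically doubled expression, you would report twofold repression as fourfold. Each construct needs measuring against something neutral.

1. Add an inducible GFP line in the same vector, and grow every line with and without inducer. Set replicate numbers from your pilot variance, because qPCR can miss a halving.

2. Take RNA around day 3, before viability drops. Measure protein, viability and EdU incorporation around day 6, dissociating the dense clumps enzymatically. Expect WWTR1 to suppress growth less than YAP1.

3. Verify that only the wild-type proteins induce CCN1. A mutant with flat CCN1 and normal growth can still alter T antigen.

4. Calculate L = log2(induced/uninduced) for each line. Report W = L(wild-type) − L(GFP) and M = L(mutant) − L(GFP), with two-sided tests. This matters most, because comparing neighboring lanes only estimates W − M.

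5. Read the signs. Negative W with zero or positive M supports TEAD-dependent repression, and positive M also shows that the mutant is active. Similar shifts suggest TEAD independence or overexpression stress. Check that RNA and protein agree.

6. For RNA-Seq, compare each construct with GFP, using cutoffs such as twofold and adjusted P ≤ 0.05. Discard wild-type hits only when the mutant shifts them in the same direction.

7. To test the cause of arrest, restore large T from a constitutive promoter, alongside an RB1-binding-defective control, and confirm maintained levels by blot. With YAP1, expect partial rescue that requires RB1 binding, with clumping persisting.

The mutant-driven rise has no known cause. Its support comes from large T in one line and small T in another, so establish its size in yours. Also avoid claiming direct repression, since TEAD dependence does not prove it and the viral control region lacks a consensus TEAD motif.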